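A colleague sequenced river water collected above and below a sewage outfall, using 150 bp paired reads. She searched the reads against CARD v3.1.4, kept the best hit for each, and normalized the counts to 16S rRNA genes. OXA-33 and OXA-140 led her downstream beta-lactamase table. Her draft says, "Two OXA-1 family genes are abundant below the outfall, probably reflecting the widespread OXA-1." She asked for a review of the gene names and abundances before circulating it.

The telling detail is that OXA-33 and OXA-140 appear together in a CARD v3.1.4 search. In that release, OXA-33 (768 bp) and OXA-140 (705 bp) are shortened duplicates of OXA-4 (831 bp), identical to it over their whole lengths. Her two genes are probably one, with its reads divided among tied references. That inflates richness and understates the gene's abundance. OXA-1 is the familiar family member, but these references point to OXA-4.

She should revise the analysis as follows.

1. Align both references against the whole family, comparing length and identity. Merge each wholly contained entry into the longer allele, even if that allele drew few top hits. If several alleles contain it, keep all as candidates.
2. Repeat the search with tied best hits retained, and calculate the ambiguous fraction. A perfect match identifies an allele only if it covers a distinguishing position.
3. Assemble each sample, predict genes, and compare them with full-length references. Check reference coverage and runner-up hits, since partial entries can also score 100% identity. Name the allele only if the complete gene distinguishes it.
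4. Map reads back as nucleotides, looking for even coverage and agreement at distinguishing positions. Assembly can conceal minority alleles, and variants with supported differences should stay separate.
5. Count each read once against the complete gene. Copies per 16S rRNA gene equal (gene reads / gene length) / (16S reads / 16S length).
6. Compare length-normalized gene and contig coverage. Similar values support that context, higher gene coverage suggests additional contexts, and higher contig coverage suggests copies lacking the gene. Treat hosts inferred from flanking genes as tentative.

The final report should give the family, the supported allele, and the merged labels. Until assembly is done, she can write, "We detected an OXA-1 family gene, most likely OXA-4, through the partial entries OXA-33 and OXA-140."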